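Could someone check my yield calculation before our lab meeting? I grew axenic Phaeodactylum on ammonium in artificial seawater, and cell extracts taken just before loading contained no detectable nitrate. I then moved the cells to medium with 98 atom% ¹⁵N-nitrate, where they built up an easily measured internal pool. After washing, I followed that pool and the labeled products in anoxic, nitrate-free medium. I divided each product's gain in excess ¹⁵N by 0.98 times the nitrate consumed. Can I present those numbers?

Yes, present them as calculated. Using the tracer's enrichment is appropriate for these cells.

That choice causes trouble when a culture enters the loading step with unlabeled nitrate still inside, as nitrate-grown or field-collected cells can even after starvation. The resulting mixture may be only about half ¹⁵N. Labeled products then fall well short of total nitrate loss, and one has to measure the pool's starting labeled fraction and divide by it before interpreting the budget.

Your cells grew on ammonium and had no detectable nitrate just before loading. Their pool was therefore built from the tracer, with nothing appreciable to dilute it. The culture also has no nitrifying bacteria to make unlabeled nitrate, and the incubation medium adds none.

Keep yield = gain in excess ¹⁵N / (0.98 × decrease in stored nitrate). If you include N₂, remember that each excess ³⁰N₂ molecule carries two labeled atoms and each excess ²⁹N₂ carries one. Show the individual yields and their sum with replicate errors, and treat any clear remainder as worth investigating.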